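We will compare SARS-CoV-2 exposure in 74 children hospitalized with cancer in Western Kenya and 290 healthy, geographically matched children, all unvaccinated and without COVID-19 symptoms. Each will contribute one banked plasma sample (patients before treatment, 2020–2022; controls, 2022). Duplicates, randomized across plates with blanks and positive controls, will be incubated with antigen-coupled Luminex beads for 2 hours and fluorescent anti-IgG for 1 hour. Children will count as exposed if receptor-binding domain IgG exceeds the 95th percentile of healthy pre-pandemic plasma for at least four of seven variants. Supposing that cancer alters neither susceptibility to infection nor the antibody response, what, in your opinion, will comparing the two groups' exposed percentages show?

Your two groups differ in when they were sampled as well as in diagnosis. Seropositivity reflects infections accumulated up to the blood draw, and in Kenya it rose from essentially zero in early 2020 to a majority of the population after the Delta and Omicron waves. All your controls had lived through most of those waves, whereas a patient sampled in 2020 had little opportunity for infection.

That effect is large. As a rough illustration, if patients were spread evenly over the three years, with prevalences of 10%, 40% and 70%, they would average 40% against 70% in controls. Your sample sizes would readily detect that gap. It would become negligible only if nearly all patients were sampled in 2022.

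Longer storage of the patients' plasma is much less worrying, because frozen IgG is stable over these intervals. Antibody waning could hide some early infections in controls, but receptor-binding domain IgG generally persists for many months and is boosted by reinfection, so waning is unlikely to cancel the gap.

I expect a lower exposed percentage in the children with cancer, even though cancer has no effect under your assumptions. The difference would reflect collection date. Plot positivity against sampling date, and restrict the comparison to patients and controls from overlapping months of 2022, allowing for age. There I would expect similar percentages, with wide uncertainty. To compare the earlier patients, you need healthy plasma from 2020 and 2021, since statistical adjustment cannot replace controls missing from those years.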